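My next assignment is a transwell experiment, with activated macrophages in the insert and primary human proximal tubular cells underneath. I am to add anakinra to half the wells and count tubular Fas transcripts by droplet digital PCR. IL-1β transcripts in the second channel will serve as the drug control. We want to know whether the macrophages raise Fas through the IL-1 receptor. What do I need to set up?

Counting droplets gives me precision, but the second channel still cannot speak for the first. In these cells, anakinra can remove about nine tenths of the IL-1β mRNA induced by IL-1β and leave Fas practically untouched. Fas is near its ceiling at about 40 pg/ml of ligand, so leftover receptor activity is the likely culprit.

I need extra tubular wells with vehicle, anakinra, recombinant IL-1β, and both together. The ligand must induce Fas fully and cover what the macrophages deliver. I'll be generous, since sampled medium can understate what cells encounter.

If Fas copies drop to near baseline, I keep that anakinra dose, and unchanged Fas in the coculture then counts against a need for the receptor. If they stay high, I've learned that my blockade fails for Fas, though not why. I would then dilute the ligand to map where Fas responds and repeat the check with higher, nontoxic anakinra doses, which nobody can promise will work.

I'll run these wells first and interpret a negative coculture result only if they show Fas blocked.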